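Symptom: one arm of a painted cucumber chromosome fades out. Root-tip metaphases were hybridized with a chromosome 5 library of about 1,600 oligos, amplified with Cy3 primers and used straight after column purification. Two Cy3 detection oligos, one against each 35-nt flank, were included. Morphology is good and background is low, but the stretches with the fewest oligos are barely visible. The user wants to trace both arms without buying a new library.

The likely cause is incomplete detection. Each strand of a PCR product binds the chromosome and exposes its own two flanks. Your two secondaries reach only half of these four sites.

To fix this, use both flank sequences and both reverse complements as secondaries. Make each a 33-mer by omitting the 2 nt beside the genomic segment, and have Cy3 attached at both ends. Premix the four at 10 µM. Add about 1 µL of premix and 1 µL of probe to formamide, SSC and dextran sulfate mix, for 18–20 µL in total. Denature everything together, apply it to the denatured slide, leave it overnight at 37°C and wash normally.

Do not leave out the complements for fear that they will anneal. Pairing in solution does not cancel the benefit of raising the maximum from three dyes per strand to five.

The real gain may be smaller, and it has not been widely tested. Image slides with zero, two and four secondaries at one exposure, watching the faint arm. Repeats that lack oligos will stay dark.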